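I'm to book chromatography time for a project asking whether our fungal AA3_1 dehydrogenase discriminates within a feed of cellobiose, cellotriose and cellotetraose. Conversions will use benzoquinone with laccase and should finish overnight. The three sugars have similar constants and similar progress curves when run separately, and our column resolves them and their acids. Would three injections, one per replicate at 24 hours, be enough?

Overlapping peaks needn't trouble me, since the column separates all six compounds. What bothers me is that everything I'd know about the course of the competition would be borrowed from reactions without competitors. Substrates that keep pace separately needn't do so together, and a finished reaction retains no record of their order.

My three injections would show everything oxidized, and I'd report no preference even if cellotetraose had gone first. At least one AA3_1 enzyme does favour it in mixtures despite matching solo behaviour, and the cause is unknown.

So preference has to be measured in the feed while conversion is incomplete. I'll run the mixture and three single-sugar controls in triplicate, with the intended acceptor system and equal enzyme per reducing end. Sampling at 1, 3, 7 and 24 hours, and quantifying each sugar and acid, means booking 48 injections, plus standards and a pilot to adjust those times.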